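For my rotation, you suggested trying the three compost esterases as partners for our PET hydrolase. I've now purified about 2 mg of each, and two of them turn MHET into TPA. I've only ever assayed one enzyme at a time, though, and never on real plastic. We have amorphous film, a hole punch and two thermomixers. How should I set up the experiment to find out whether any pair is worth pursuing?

Compare each pair with the PET hydrolase alone, and ask whether it releases more total product or just turns MHET into TPA.

- Punch 6 mm discs, wash with dilute detergent, water and ethanol, then dry and weigh them. Use one per tube in 1 mL of 100 mM phosphate, pH 8.
- Fix the hydrolase at your lab's usual dose, or about 10 µg per disc. Add each MHET-active esterase at 2 and 10 µg. The third esterase at 10 µg makes a useful added-protein control.
- Include no enzyme, each esterase alone, and hydrolase alone at single and double doses. Run triplicates with matched storage buffer.
- Set one thermomixer to 40 °C and the other to the hydrolase's usual temperature, both at 500 rpm. Split the work over two runs, repeating the hydrolase controls.
- Take 50 µL at 4, 24, 48 and 72 hours, quench with equal methanol and spin. Measure TPA, MHET and BHET by HPLC against standards, and check the final pH.

Don't reject a pair at 24 hours. Even a little esterase can slow the hydrolase, while clearing inhibitory MHET helps only once it would have built up. Not every pair behaves this way, so check each dose against the hydrolase alone at every time point.

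Pursue a pair that reproducibly raises the molar total, especially if it beats doubled hydrolase. One that only clears MHET is still useful for making clean TPA. If MHET persists only in the hotter tubes, try adding the esterase after cooling. Punch everything from one sheet, and check that the discs stay submerged.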